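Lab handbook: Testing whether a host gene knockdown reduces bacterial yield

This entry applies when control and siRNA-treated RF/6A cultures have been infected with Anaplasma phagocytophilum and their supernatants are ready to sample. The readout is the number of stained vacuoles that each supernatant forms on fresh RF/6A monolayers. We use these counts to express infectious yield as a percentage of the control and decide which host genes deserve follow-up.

The natural first attempt is to inoculate the monolayers, leave them until the next day, and count. However, vacuoles start discharging bacteria at about 18 h, which removes primary vacuoles and seeds secondary ones. Counts at 26 h can be around fourfold low, and no fixed multiplier repairs them.

1. Titrate each supernatant immediately, because free bacteria lose about half their infectivity in an hour at 37°C. Genomes persist, so qPCR cannot substitute.
2. Put duplicate twofold dilutions on confluent cells at time zero. Spin at 1,000 × g for 3 min to promote contact, and incubate for 1 h.
3. Wash twice with warm buffer to remove unbound bacteria. Incubate in antibiotic-free medium at 37°C with 5% CO₂.
4. **At 16 h, bring every titration well to 105 µM (34 µg/ml) chloramphenicol and leave it there until fixation.** This step matters most. The vacuoles are already countable, and stopping bacterial protein synthesis prevents them from emptying. Never treat the source cultures, since their release is what you are measuring.
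5. Fix at 24 h with ice-cold methanol for 10 min. The block lasts through 26 h if you are delayed.
6. Count vacuoles positive for DAPI and P44, averaging four 40× fields per dilution in wells with fewer than 50 per field. Vacuoles do not fuse, so each represents one infectious unit.
7. Calculate infectious units/ml as mean count × (well area ÷ field area) × fold dilution ÷ inoculum volume in ml. Percentage yield is 100 × knockdown titer ÷ control titer.
8. Confirm that counts halve with dilution. In parallel paraformaldehyde-fixed wells, vimentin-outlined vacuoles should be full, perinuclear and negative for the late marker APH_0032. Empty, marker-positive surface vacuoles or clusters of single-bacterium vacuoles suggest a late or failed block.

These times rest on one strain in RF/6A cells. For other strains or hosts, transfer hourly supernatants to fresh cells to find when release starts, and treat about two hours earlier.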